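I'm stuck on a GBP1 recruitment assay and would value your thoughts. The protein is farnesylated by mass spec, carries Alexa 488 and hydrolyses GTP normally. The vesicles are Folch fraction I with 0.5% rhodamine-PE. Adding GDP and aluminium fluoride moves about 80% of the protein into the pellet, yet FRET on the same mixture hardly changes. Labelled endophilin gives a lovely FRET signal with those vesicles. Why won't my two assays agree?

My best bet is that your GBP1 is pelleting without the vesicles. With GDP and aluminium fluoride, farnesylated GBP1 forms polymers that bury the farnesyl groups and sediment by themselves. Folch fraction I tends to favour these over a coat, even though it binds endophilin well. Repeat the spin without lipid, and if the protein still comes down, switch to sucrose flotation to measure binding.

If little floats, change to brain polar lipid extract or add 25% cholesterol to your Folch. Extra negative charge from PS or PI(4,5)P2 is unlikely to help. This lipid preference may not hold in every lab, so check it by FRET alongside your current vesicles.

Mix protein and vesicles before adding the activator, starting at 10 µM protein and 0.5 mg/ml lipid. If polymers still dominate, try lowering the protein to 1 to 2 µM and titrating lipid up to about 1 mg/ml. Stay with GDP and aluminium fluoride, since GTP gives only transient assembly.

If the protein does float, distance is the likely explanation. Extended GBP1 holds its GTPase domain roughly 25 nm from the bilayer, whereas your dye pair has a Förster radius of about 5 to 6 nm. Endophilin lies directly on the membrane, so it doesn't control for this. Move the dye near the C terminus, keeping the polybasic stretch and farnesylation site intact.

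Less likely, only unlabelled molecules are assembling, which you can check by comparing the pelleted fraction by fluorescence and Coomassie on the same gel. Scan before staining, and label more lightly or elsewhere if they disagree.

Should things remain ambiguous, negative stain of the FRET mixture will distinguish coated vesicles from free polymers, which appear as discs and short stacks between them.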